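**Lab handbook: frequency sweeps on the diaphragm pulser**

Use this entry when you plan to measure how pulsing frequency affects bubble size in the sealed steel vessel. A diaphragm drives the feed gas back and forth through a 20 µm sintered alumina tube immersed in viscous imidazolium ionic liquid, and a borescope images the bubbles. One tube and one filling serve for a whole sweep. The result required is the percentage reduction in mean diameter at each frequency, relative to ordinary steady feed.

Collect all steady references before the diaphragm first moves. A new reference between frequencies looks careful, but steady bubbles in this system can be roughly a third smaller after pulsing. Using them can hide half or more of the difference between modes.

1. **Fit a clean, dry tube and isolate the pulser.** Test the drive off the vessel, because pulses during setup also count as exposure.
2. **Feed steady gas until diameter stops changing.** Then record a reference at every gas rate you will need, since you cannot assume this state will be available later.
3. **Run the sweep at matched outlet flow.** This keeps a change in gas throughput from passing for an effect of frequency.
4. **Calculate 100 × (reference − pulsed diameter) / reference.** Always use the value from step 2, which describes the untreated vessel.
5. **Finish with steady feed at the same outlet rate.** Log it as a third condition, with the time since pulsing stopped, because it may still be changing.
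6. **Drain, clean and dry completely before another sweep.** Confirm that the first reference returns, as this is your evidence that the reset worked.
7. **Check recovery before placing references between frequencies or ruling out drift.** The effect may fade in about half an hour or last until cleaning or drying. Its cause is also open: pulses may pull liquid into the pores, the tube may wet anyway, or fine bubbles may linger. Run a clean, dry tube steadily for the length of a sweep, letting drift level off. Pulse, restore steady feed, and size newly detached bubbles for an hour.
8. **Set the schedule from that check.** If new bubbles match the reference while the bulk stays fine, let the liquid clear. If size returns after a delay, allow that delay every time. If it stays low or is unchecked, follow steps 1 to 6.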